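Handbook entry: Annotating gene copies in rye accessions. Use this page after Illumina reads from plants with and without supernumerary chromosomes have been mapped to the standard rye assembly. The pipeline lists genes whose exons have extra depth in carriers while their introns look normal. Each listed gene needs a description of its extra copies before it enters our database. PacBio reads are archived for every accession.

1. Withhold the label "retrocopy", because complete copies also give exon-only excess when their introns are too divergent for short reads to align.
2. Map carrier and noncarrier long reads with a genomic aligner, since these can span divergent introns. Carrier excess throughout, with variant-rich introns, indicates a complete copy.
3. Separately realign candidate reads, including clipped and unmapped ones, with splice-aware GMAP, because standard settings can miss retrocopies. Direct exon joins support one.
4. Confirm the structure in another plant, as these errors are documented only in some fishes.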